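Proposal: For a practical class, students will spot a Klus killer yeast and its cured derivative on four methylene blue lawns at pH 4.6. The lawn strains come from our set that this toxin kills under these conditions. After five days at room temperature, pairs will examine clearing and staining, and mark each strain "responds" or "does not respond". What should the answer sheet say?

Review: A broad verdict rests here on two closely related observations. Tests that depend on one event all stay silent when something happens by another route. Clearing and blue staining both report harm, so a yeast that survives and forms a late white halo of elongated cells can be wrongly called unresponsive.

That mistake needs a negative plate, however, and your four strains were chosen because the toxin kills them. Some might also elongate, since shape changes can accompany killing, but a second response cannot turn a yes into a no.

Run the class as written. The sheet should say "responds" for all four, with clearing or blue staining around the killer and neither around the cured derivative. Students can score on day five and discard the plates, with no microscopy or further incubation.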